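Two residues ahead of its binding core may be too few for a peptide presented to T cells. Stimulation can fall when more distant residues are cut away, and glycine replacements only partly rescue it. The native flank possibly stabilises binding to the presenting molecule.

Similarly, a nanobody can miss purified histones H2A and H2B in separate blot lanes, yet detect them loaded together, probably because they reassociate. Each simplified preparation contains the apparent target but lacks something that makes it effective.

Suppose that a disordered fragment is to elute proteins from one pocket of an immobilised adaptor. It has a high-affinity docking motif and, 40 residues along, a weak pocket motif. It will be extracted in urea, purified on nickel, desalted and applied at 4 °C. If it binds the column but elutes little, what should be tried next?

Here too the necessary sequence is present, but its support may be missing. Urea may have erased local structure that steers the weak motif into place. Docking would survive, and a useful eluent would be discarded. Unlike a histone partner, a lost conformation cannot simply be added back.

Apparently disordered fragments may need native structure that desalting fails to restore, so make a fresh batch by cold lysozyme lysis, without denaturants or heat. Confirm both batches' intact masses, since a missing terminal motif could mimic the defect. Then compare their displacement of a fluorescent pocket probe. If urea was responsible, the native batch should compete much better, even with similar overall binding.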